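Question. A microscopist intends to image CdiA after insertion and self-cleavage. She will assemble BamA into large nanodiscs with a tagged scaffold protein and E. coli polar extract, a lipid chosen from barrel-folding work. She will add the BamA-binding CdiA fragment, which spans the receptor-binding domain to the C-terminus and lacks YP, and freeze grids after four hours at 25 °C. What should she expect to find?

Model answer. Her evidence for the lipid concerns one reaction, and she hopes to capture another. A shared protein does not give two reactions the same environmental needs, so a healthy-looking sample can be unable to reach the desired state.

BamA catalyses barrel insertion, whereas CdiA probably binds it and inserts independently. In liposomes of this extract, the fragment does not detectably cleave. Nanodiscs may differ, but she should suspect that her particles will contain uncleaved CdiA, if any. She could waste the session, or interpret a stalled complex as the final product.

Lipids that let BamA fold barrels need not let it serve CdiA. In liposomes, only saturated C10 to C14 PCs are known to do so, with DMPC best: over 70% is cleaved in four hours, against roughly a tenth without BamA. She should therefore build DMPC discs with and without BamA, and blot for cleavage before freezing anything, using DMPC proteoliposomes as a positive control. Suitable discs should show cleavage well above their empty counterparts. If only the liposomes work, she should image those.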